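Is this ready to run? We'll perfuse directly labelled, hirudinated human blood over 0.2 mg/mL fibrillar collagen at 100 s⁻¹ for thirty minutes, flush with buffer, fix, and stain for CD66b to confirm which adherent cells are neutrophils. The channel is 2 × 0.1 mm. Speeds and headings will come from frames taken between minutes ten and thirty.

The first question is usually whether the coating will support large thrombi, and fibrillar collagen at your concentration does.

A change of fluid in a migration assay also catches my eye, because cells can lose a cue when its source is no longer supplied. Neutrophils tracked after blood is flushed out are slower and lack their upstream bias, probably because thrombi that have stopped growing stop attracting them. To distort tracks, though, the flush must come before or during the recording. All your frames are taken in flowing blood, and the flush serves only an endpoint stain, for which washing is appropriate.

Go ahead. Run 20 µL/min with 0.6 mL plus dead volume, then flush, fix and stain as written.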